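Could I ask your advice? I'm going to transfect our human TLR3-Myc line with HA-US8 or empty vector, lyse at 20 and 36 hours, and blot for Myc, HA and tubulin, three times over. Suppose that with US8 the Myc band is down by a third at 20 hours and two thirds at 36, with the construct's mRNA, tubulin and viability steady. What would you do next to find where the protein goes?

With the mRNA steady, US8 is either reducing translation of TLR3 or speeding its removal. Removal seems likelier for a viral glycoprotein living in the secretory pathway, and a cycloheximide chase would show whether the half-life is shorter. Could the cells just be sick? Tubulin and viability argue against that, and the empty vector covers the stress of transfection.

That leaves two main destinations. TLR3 could be pulled out of the ER and destroyed by the proteasome, or sent onward to lysosomes. Inhibitors can separate these, but timing matters. They preserve protein that would have been lost during treatment and cannot bring back what has already gone, while long exposures are toxic. I would therefore treat from about 20 hours, while the band is still falling. TLR3 also turns over in endolysosomes normally, so vector cells need the same drugs. A rescue means that the gap between US8 and vector narrows.

So next I would give both groups DMSO, roughly 10 µM MG132 or roughly 100 nM bafilomycin A1 for six to eight hours, then blot for Myc, HA and tubulin, with ubiquitin conjugates and LC3-II to confirm that the drugs worked. Rescue by MG132 would point to the proteasome, and I would look for ubiquitinated or deglycosylated TLR3. Rescue by bafilomycin would point to lysosomes, and I would look for Myc accumulating in LAMP1-positive compartments.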